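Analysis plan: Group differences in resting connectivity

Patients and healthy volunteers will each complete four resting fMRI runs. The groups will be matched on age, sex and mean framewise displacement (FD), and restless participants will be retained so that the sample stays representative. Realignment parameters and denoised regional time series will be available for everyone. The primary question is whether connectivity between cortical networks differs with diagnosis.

We will adjust for several principal components of motion and test whether motion effects remain. Matching mean FD equates average displacement, but leaves groups free to differ in spikiness, spectrum and autocorrelation, which can also relate to connectivity.

Each FD trace will supply its mean, median, standard deviation, skewness, log maximum, gamma shape, gamma log scale and three Hurst estimates (wfbmesti). A maximal overlap wavelet transform will add the variance share at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Features will be averaged within participants and standardized before decomposition.

Five components will initially be regressed from connectivity. If partial least squares with permutations shows that the features predict the residuals, we will add components until it no longer does, since evidence for five is limited.

We will report split-half agreement of loadings, group comparisons on every feature and component, and the diagnosis effect adjusted for mean FD and, separately, for the components. Surviving effects could still reflect breathing or global signal, and weakened ones may have lost real clinical variance.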